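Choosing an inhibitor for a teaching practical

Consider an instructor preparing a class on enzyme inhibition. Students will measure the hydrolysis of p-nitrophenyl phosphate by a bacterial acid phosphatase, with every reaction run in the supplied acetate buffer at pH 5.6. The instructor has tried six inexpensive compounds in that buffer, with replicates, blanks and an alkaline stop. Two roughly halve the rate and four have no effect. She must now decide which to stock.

Stock one of the two inhibitors, on the evidence already collected. Screening at both acidic and mildly alkaline pH is needed when a compound may be used under other conditions, because a ligand that fails at the acidic optimum can still inhibit at pH 8. Here every student reaction runs at pH 5.6, exactly as tested, so inhibition elsewhere has no bearing on the choice. Run a dose series in the class buffer, divide each blank-corrected rate by the uninhibited rate, and choose concentrations that give a clear, graded response.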